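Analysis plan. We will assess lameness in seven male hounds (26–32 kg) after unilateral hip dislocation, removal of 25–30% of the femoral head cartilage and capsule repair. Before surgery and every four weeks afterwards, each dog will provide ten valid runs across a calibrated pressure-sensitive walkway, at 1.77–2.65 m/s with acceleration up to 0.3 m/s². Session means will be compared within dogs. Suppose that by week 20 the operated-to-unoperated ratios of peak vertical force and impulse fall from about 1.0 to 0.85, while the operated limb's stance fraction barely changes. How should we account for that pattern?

I picture the dog trotting along the walkway at week 20. The surgical wound has long healed, but each step presses a damaged femoral head into its socket. He can ease that discomfort by pushing less hard on that leg and shifting load to the others, while keeping the rhythm that a trot requires of his diagonal limb pairs.

Could he simply be moving at a different speed? The accepted range is fairly wide, and faster trotting raises peak force while shortening contact and reducing impulse. But both hind limbs travel at the same speed in each run, so those effects largely cancel in the ratio. Speed might slightly alter how strongly an existing lameness shows, but I cannot see it creating a 15% deficit on the operated side of a previously symmetrical dog, especially with acceleration restricted.

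I also wonder whether the unchanged stance fraction argues against lameness. It does not, because impulse is force summed over contact time. If peak force and impulse fall by the same proportion, I would expect about the same contact time with a lower force curve. Timing is often insensitive to mild or moderate lameness.

I would report a persistent weight-bearing lameness of the operated limb, consistent with pain and developing post-traumatic osteoarthritis, in which the dogs reduce load while preserving step timing. The 0.85 ratio means 15% less loading than the opposite limb, which may itself be carrying extra, so each limb's force normalised to body weight will show how that shift is divided.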